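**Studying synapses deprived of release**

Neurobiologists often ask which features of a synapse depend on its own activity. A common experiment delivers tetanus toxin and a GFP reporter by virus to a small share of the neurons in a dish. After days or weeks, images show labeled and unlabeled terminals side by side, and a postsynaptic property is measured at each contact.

The appropriate comparison is between GFP-positive synapses in these dishes and GFP-positive synapses in sister dishes given a virus encoding only the reporter. Match infection day and labeling density, use postsynaptic cells lacking GFP, and count coverslips as replicates within each preparation. Monitor overall activity, which may differ between dishes.

Unlabeled neighbors are unreliable controls at any intensity threshold, because cleaving VAMP2 takes less expression than seeing GFP does. Many may be silent, which shrinks real differences. Support for this comes from one culture system, so test yours by staining for intact VAMP2.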